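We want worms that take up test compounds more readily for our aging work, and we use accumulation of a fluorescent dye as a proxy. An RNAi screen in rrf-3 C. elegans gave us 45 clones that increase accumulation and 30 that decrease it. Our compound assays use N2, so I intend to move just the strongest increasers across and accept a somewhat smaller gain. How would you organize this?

Measure all 75 in both strains before choosing. Many effects will fade in N2, but a few could invert, so even a strong increaser might reduce uptake, and a decreaser might prove useful. Losing rrf-3 makes silencing deeper and extends it to resistant cells such as neurons. Either could change a knockdown's net effect. Support for this is limited and comes from another dye assay, so let your retest supply the frequency.

Image the strains together at one developmental stage. Express each result as log2(clone fluorescence/empty-vector fluorescence in that strain), with a two-sided confidence interval. Graph N2 against rrf-3 and look in the two quadrants where the signs disagree. Give clones whose intervals sit on opposite sides of zero their own category, and repeat them with fresh cultures.

For those that hold, look for arrest, small bodies or gut injury, which could alter uptake indirectly. Then feed rrf-3 worms a series of dilutions in empty-vector bacteria. A switch to the N2 direction points to knockdown depth. If there is no switch, compare intestinal with neuronal silencing. Choose your working clones by their confirmed N2 effects.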